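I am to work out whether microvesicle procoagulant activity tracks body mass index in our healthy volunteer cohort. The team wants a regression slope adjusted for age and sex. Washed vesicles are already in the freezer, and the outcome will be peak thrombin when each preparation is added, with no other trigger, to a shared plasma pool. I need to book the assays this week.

Healthy people's vesicles are weak triggers that tissue factor pathway inhibitor readily damps. Even without corn trypsin inhibitor or added phospholipid, I would get noisy, unfinished curves with inflated peaks. Keeping or dropping those could distort my slope. I will therefore collect the pool in low-contact-activation citrate tubes and incubate it with antibodies blocking that inhibitor, starting at 100 µg/mL for 15 minutes at 37°C, calibrator plasma included. I will titrate until weak samples finish within 90 minutes while treated blanks stay flat, and only then measure the cohort.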